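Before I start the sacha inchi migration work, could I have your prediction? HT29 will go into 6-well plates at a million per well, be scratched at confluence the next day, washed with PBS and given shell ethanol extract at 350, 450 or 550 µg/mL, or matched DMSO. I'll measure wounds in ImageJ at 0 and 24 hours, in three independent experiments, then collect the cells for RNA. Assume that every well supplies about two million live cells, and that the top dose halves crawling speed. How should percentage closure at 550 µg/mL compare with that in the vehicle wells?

Percentage closure is the distance advanced by both edges divided by the starting width. For similar scratches, halving crawling speed therefore halves the closure due to migration. The difference would be compressed if vehicle wounds closed well before 24 hours, but HT29 cells move slowly as cohesive sheets, so an ordinary scratch should still be open.

Cell division and death also affect the gap. An extract at 550 µg/mL could mimic migration inhibition by killing cells or arresting growth, but about two million live cells in every well leaves little room for either difference. Division common to both groups may still push the edges forward somewhat. As a rough illustration, if it supplied a fifth of vehicle closure independently of crawling, treated closure would be 60% of vehicle instead of 50%. It would have to dominate edge movement to conceal the effect.

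Closure at 550 µg/mL should thus be clearly lower, at about half the vehicle value or slightly more. If vehicle wounds close by 30%, for example, treated wounds should close by roughly 15–18%.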